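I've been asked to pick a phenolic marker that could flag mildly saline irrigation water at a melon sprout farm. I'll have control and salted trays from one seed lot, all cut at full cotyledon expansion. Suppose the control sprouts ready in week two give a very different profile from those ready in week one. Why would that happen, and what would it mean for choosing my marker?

I should expect it. Without any salt, late melon sprouts average around quadruple the hydroxycinnamic acids and a quarter of the hydroxybenzoic acids, generally a bigger change than mild salinity produces. Slow germination might be responsible, or growth in an older, thinned tray, but neither explanation has been tested. Either way, a marker chosen from mixed harvests could simply track lateness. I'll count, weigh and assay the picks separately, then model salt, cohort and their interaction, accounting for tray. I'll shortlist only compounds that distinguish salt within a cohort, and specify which cohort to sample.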